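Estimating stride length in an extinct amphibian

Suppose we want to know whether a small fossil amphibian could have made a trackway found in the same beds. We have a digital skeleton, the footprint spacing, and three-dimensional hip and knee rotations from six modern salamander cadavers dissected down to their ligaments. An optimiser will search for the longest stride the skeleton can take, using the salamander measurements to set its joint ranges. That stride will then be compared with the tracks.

Mobility measured in a handful of cadavers does not set a ceiling on movement in life. Although stripping muscle frees a joint, the recorded boundary also reflects individual anatomy, cautious loading and the clamping of normally mobile bones. Ordinary walking may pass it by roughly 20°, and specimens may disagree by twice as much. An optimiser confined to that boundary can shorten the stride and wrongly eliminate the trackmaker.

Begin by tabulating every specimen's endpoints, together with the other two rotations at each. Ranges of equal width may be offset, and walking need not occupy their centres. Fit the skeleton to the tracks and identify the poses that fall outside the data.

Next, examine how densely those regions were sampled and at what torque manipulation stopped. Where material allows, repeat at higher torque, excluding trials with loosening or tears.

For each required pose A, calculate arccos((trace(AᵀB) − 1)/2) against every sampled pose B, both expressed as rotation matrices, and keep the smallest angle. This avoids the distortions of subtracting Euler angles. For scale, withhold each cadaver in turn and measure its excess over the rest. Even unbiased sampling gives a new individual a 1/(n + 1) chance of exceeding a given maximum, or one in seven here. Withholding cannot expose margins missed in every specimen.

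The most informative step is to compare the reconstruction with bone poses from living salamanders throughout the stride, preferably from biplanar X-ray video. Try the poses they actually use on the fossil.

Finally, estimate stride length under both measured and widened limits. Evidence for the size of the discrepancy is slight and its cause unsettled, so let your specimens' variation guide several widenings. If a plausible widening reaches the footprints, the animal remains a candidate, although it is not thereby identified. Exclude it when the tracks demand intersecting bones, separated joints or rotations far outside plausible variation.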